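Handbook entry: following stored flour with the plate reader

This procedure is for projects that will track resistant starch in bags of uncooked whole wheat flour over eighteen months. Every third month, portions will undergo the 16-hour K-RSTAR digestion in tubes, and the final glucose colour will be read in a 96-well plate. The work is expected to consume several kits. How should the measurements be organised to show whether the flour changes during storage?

1. Reserve one pancreatic α-amylase lot for all time points, check its expiry and record its number. Changing lots can by itself double a wholemeal result, imitating a storage effect. The shift arises during digestion, so plate reading offers no protection.
2. Digest a portion of frozen reference wholemeal with the kit controls every time. Those controls, like purified high-amylose bread wheat starch, can hold steady while flour values jump.
3. Before introducing another lot, assay each kind of wholemeal, well mixed, and one kit control in triplicate with old and new enzyme. Keep all else identical to isolate the lot.
4. Join the series only if neither flour nor control shifts, within your precision. Movement in flour alone reveals an effect the control misses. Movement in both suggests enzyme strength or preparation.
5. Freeze spare flour at every time point, since flours may shift unequally and defeat a common correction. If the lots disagree, rerun those portions together with a single lot.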